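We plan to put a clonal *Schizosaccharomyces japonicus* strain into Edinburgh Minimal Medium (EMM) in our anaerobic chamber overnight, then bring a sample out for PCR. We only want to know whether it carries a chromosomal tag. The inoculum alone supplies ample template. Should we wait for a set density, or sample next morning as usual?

Air reaching the sample is the obvious worry, but it cannot remove a chromosomal tag.

More interesting is that a fixed sampling time seems to take growth on trust. When growth varies between laboratories, a borrowed timetable can leave you with too few cells, or stalled ones. That can happen here: this yeast can reach roughly aerobic rates in anaerobic EMM at 37 °C without added sterols, yet results elsewhere are mixed, for unknown reasons. Anyone relying on that growth should pilot it locally after an anaerobic preculture.

Your answer, however, needs no growth. You start with enough template, and the cells have the same genotype whether they divide or not. Sample next morning and run your usual PCR.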